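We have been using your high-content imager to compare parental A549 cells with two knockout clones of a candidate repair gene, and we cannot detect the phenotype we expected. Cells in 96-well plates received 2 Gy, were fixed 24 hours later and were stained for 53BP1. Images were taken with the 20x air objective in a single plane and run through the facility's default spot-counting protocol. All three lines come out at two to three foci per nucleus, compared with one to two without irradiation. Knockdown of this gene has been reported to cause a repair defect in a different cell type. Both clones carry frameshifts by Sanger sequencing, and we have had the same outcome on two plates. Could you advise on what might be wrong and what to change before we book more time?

Most likely, 24 hours after 2 Gy is too late, as even repair-impaired cells can catch up by then.

1. Fix at 0.5, 2, 6 and 24 hours, adding 8 Gy for the last point. Include parental cells with 1 µM NU7441 as a repair-defective control.
2. Single-plane 20x imaging and default settings can miss foci. Compare existing counts with 30 nuclei scored by eye, then use 40x z-stacks and retune detection. Expect roughly 20 or more foci at 30 minutes.
3. Confirm protein loss by western blot, since frameshifts can leave functional protein.

Book one pilot plate first. If the inhibitor shows a defect but confirmed knockouts do not, try clonogenic survival and RAD51 foci, since 53BP1 can miss recombination defects. At that stage, also run neutral comets on all three lines at a dose giving clear initial tails, since foci reflect signaling and may clear while breaks remain. The gene may also be dispensable in A549.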